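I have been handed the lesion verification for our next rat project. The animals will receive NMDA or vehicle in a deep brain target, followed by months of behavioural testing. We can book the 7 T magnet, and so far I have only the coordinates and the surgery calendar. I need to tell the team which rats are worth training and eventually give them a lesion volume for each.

I count two jobs here, and they need separate measurements.

For selection, my instinct is to let oedema build for days, but at this field strength the T2 bright patch is already sharp and at its biggest after one hour. I will scan then, check the needle tip, and multiply summed bright areas by slice spacing. Vehicle should leave barely a trace, so an NMDA rat resembling a control has probably failed. I must not report those numbers as lesion sizes, since they run around five times too high, and inconsistently so.

For size, I would normally reach for cresyl violet. But stained glia hide where neurons end, and at low power I could lose half the lesion, or more with our long survival. I will order NeuN antibody, cut at 40 µm, and trace neuronal loss, gliosis included, on every fourth section from a random start. Total area times 0.16 mm gives volume.

Not every lab sees this pattern. Before excluding any rat, I will compare pilot scans, including controls, with both stains and set our own cutoff.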